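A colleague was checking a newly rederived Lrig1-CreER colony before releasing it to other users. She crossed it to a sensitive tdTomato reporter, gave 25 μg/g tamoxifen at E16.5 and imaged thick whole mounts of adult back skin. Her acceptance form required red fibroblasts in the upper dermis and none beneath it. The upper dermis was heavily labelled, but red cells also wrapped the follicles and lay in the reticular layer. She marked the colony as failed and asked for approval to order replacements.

The heavy upper labelling, obtained with this dose and a sensitive reporter, points to efficient recombination. Under those conditions a sound Lrig1-CreER line labels plenty of dermal sheath cells, fibroblasts in the reticular layer and a few Sca1+ cells among the adipocytes. Her form better suits sparse induction, which picks out chiefly arrector pili and dermal papilla. Replacement mice would probably fail it too.

She should hold the order and examine mice of the same genotype that received no tamoxifen, matched for age and hair cycle stage. Those animals will show whether the line leaks. She should then stain for PDGFRα and report, per animal and compartment, double-positive cells divided by total PDGFRα+ cells. The cells wrapping follicles need their own category, and Sca1 staining will help identify the deepest ones.

The revised form should allow reticular label and expect a mostly negative adipocyte layer. It should not borrow a numerical cutoff, because this pattern has not been calibrated across doses. Her own counts can establish the colony's baseline.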